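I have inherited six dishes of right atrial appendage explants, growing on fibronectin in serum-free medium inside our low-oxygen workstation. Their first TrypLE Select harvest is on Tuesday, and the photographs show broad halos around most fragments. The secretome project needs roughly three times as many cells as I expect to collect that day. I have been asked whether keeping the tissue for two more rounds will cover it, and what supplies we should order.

The natural first move is to collect, rinse, add medium and multiply Tuesday's count by three. But that assumes the dish is still adhesive afterward. About seven minutes of TrypLE seems enough to remove the fibronectin, and I have no serum to replace it. Healthy fragments could keep releasing cells that find nothing to grip. Extra washing would not fix that, and I cannot rely on matrix the cells have deposited.

So fibronectin goes on the order. After each of the first two collections, I will rinse gently, cover the plastic and tissue with 5 mL of 10 µg/mL fibronectin in saline per 100 mm dish, leave it for 30 minutes at 37°C, and change to medium. Six dishes treated twice will use 600 µg.

I still should not promise triple the cells. The evidence is slim, coating loss is an inference, and some setups manage without this step. I will watch for outward spreading and revise the forecast after the second count. Without recoating, I would budget for Tuesday's cells alone.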